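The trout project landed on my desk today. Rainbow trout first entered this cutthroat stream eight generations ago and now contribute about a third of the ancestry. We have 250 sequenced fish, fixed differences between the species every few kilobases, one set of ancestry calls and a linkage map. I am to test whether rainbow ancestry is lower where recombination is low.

Could the calling itself create a trend with recombination? That happens with old, rare ancestry, where tracts have shrunk to tens of kilobases and many go undetected. The longer ones in low-recombination regions get found preferentially, which can drive the correlation negative for certain callers or thresholds. Maps may then agree well only over several megabases.

These fish have been mixing for just eight generations, though. One eighth of a Morgan is about 12 centimorgans, so I expect tracts spanning megabases, typically with thousands of diagnostic sites. Even where recombination is high, they will be easy to see. Detection should be essentially complete throughout, and I have no reason to commission extra callers to establish resolution.

I'll use the existing calls. I will average rainbow ancestry in 1 Mb windows, correlate it with recombination in the same windows, and jackknife over chromosomes, since neighboring windows share tracts. I'll also check gene density as a confounder. A positive correlation that holds up would support selection against rainbow ancestry.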